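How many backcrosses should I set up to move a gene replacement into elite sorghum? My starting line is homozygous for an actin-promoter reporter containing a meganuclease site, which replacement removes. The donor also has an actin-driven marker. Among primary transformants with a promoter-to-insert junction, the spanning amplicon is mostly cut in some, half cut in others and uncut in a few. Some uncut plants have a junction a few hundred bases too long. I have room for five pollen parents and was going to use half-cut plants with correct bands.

**Best answer:** Change your pollen parents before counting crosses, because extra crosses cannot rescue a parent with nothing to transmit. Give the first places to the uncut plants, including those with long junctions, and use half-cut plants only to fill the five.

Your donor contains the target's promoter. It can recombine into a perfectly sized junction and land elsewhere, so you could spend generations backcrossing a random insertion. Chimeras can also look half cut. Complete resistance, provided the starting line digests fully, probably marks the strong, early cutting that favors inherited replacement. An oversized junction may be a real event with end joining on that side.

Self each candidate and genotype twelve offspring. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^12, or 97%. Look for a retained junction, no original allele and only donor-derived spanning product, then check both ends by blotting and long-range PCR. This matters because the ranking has slender support, and end joining alone can cause resistance. A few crosses per verified homozygote will then do, since every F1 inherits the replacement.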